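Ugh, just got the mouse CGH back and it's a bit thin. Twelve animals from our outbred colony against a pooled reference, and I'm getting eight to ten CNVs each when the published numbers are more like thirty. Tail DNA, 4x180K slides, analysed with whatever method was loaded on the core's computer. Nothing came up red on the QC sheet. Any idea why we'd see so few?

My best bet is the calling settings, since a core's default method can filter out small or shallow changes without troubling the QC sheet. Reanalyse the existing files before hybridizing anything else. There are three likely contributors, in this order:

- The method may be too strict. Ask for the algorithm, threshold and filters, and check the mouse genome build. In Agilent software, I'd start with ADM-2 at threshold 6, two consecutive probes, a minimum absolute log2 of 0.25 and Fuzzy Zero off, then try threshold 5. The score grows with probe count, so a threshold of 8 can drop real CNVs spanning a few probes while keeping long, shallow artefacts.
- The pool may be hiding common variants. If it came from your colony, each mouse is being compared with the colony average, so two copies against an average of 2.3 gives a log2 of only -0.2. Using a single, sex-matched C57BL/6J reference restores the contrast and matches many published studies.
- Thirty may be unrealistic for your array and colony. A 180K design needs roughly 20 to 35 kb for a two-probe call, so denser arrays find much more, and a closed colony may simply carry less variation. Count how many published CNVs span at least two of your probes, and make that your benchmark.

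The quickest way to separate these is to run three animals through the new settings and inspect the plots at a dozen published CNV loci. Clear shifts that were previously uncalled implicate the method. Shallow shifts that go up in some mice and down in others suggest the pool, while loci with one probe or none are beyond the array. You can also subtract one mouse's log2 ratios from another's, which cancels the pool for free, albeit with more noise.

If the counts stay low, rehybridize two animals against C57BL/6J. Should that change little, eight to ten is probably right at this resolution, and finding more will take a 1M array or sequencing. Trust new calls most when at least a third of their probes reach +0.5 or -0.8, near a full single-copy change, but keep shallower ones as candidates, since your pool can compress real ratios. Confirm a handful of each kind by qPCR or ddPCR, because loose enough settings will always get you to thirty.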